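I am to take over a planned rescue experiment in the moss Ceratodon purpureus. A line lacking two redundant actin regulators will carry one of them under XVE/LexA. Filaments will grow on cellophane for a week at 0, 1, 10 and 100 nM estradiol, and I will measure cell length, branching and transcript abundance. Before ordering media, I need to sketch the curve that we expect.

My instinct is to draw a gentle climb. But these are a few widely separated settings on a control that nobody has calibrated, and such a survey shows a slope only if the response happens to spread across them. A response that finishes within one gap looks like a switch. One that lies mostly beyond the last setting looks like a dud.

The gap that bothers me is between zero and 1 nM. In Physcomitrium patens, inducible ROP2 takes a family knockout from slight polarity at 0.02 nM to nearly normal growth at 0.9 nM. Yet some lines of that species need 1 µM for maximal induction. Nobody knows why, so I can't assume either behaviour in Ceratodon. I might get three identical rescues and call the gene all-or-none, or three feeble ones and discard a usable line.

I'll withhold the sketch and find out, using 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, and 1 µM. Any gain on the last plate will send me to titrate between 1 nM and 1 µM. Cell length and branching will locate the thresholds, because RT-qPCR may blur the bottom doses. I'll also compare the highest expression with both native genes added together, since it could level off short of their total.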